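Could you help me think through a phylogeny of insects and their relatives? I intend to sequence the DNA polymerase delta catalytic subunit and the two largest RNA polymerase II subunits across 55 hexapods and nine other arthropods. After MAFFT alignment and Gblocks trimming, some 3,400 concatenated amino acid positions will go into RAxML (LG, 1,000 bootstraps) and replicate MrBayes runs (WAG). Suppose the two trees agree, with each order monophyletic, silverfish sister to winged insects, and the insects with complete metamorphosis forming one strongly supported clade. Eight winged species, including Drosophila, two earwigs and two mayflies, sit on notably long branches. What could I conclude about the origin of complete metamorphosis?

You could conclude that your data support a single origin of complete metamorphosis, within the winged insects, in the common ancestor of Holometabola. One strongly supported clade containing all the insects with that life cycle requires only one gain, whereas independent origins would require several.

The long branches raise the possibility of long-branch attraction, but consider which way it would push. It would tend to draw Drosophila towards the earwigs or mayflies, which lack complete metamorphosis, and so break up Holometabola. Instead, the clade holds together with those long branches outside it, and each order stays intact. Attraction is therefore a poor explanation for this grouping, and the single-origin reading stands.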